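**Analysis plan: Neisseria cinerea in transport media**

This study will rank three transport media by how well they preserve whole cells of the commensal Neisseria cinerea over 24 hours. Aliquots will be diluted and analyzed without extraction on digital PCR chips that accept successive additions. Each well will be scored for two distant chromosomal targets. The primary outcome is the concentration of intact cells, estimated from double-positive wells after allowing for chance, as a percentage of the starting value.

Most operators would add sample to master mix and load quickly. However, PCR reagents can lyse the related gonococcus, and haste only shortens exposure. Similar lysis here would scatter the targets and be mistaken for transport damage.

We will therefore partly fill the wells with cells in PCR-compatible growth medium, at about 0.1 per well, then add concentrated mix to reach 1x, then immediately seal with oil. Cells lysed after confinement will still register as double positives. The benefit is unproven for this species, so we will compare both orders against plate counts of fresh culture.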